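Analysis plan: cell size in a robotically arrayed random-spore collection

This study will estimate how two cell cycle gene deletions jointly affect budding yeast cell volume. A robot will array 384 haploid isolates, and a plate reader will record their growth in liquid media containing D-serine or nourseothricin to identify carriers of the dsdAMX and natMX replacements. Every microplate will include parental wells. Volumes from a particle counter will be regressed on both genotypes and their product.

Before regression, every isolate's dsdAMX status will be established by PCR, with flanking, cassette and native-gene primers giving allele-specific sizes. Discordant isolates will be retested from single colonies, and unresolved genotypes coded missing.

An absorbance threshold still measures growth in D-serine, which can misassign genotypes far more often than antibiotic selection, weakening or fabricating interactions. Parental wells and balanced allele counts can both miss this. Because the supporting evidence is slight and concerns agar, we will report our own discordance rate in each direction.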